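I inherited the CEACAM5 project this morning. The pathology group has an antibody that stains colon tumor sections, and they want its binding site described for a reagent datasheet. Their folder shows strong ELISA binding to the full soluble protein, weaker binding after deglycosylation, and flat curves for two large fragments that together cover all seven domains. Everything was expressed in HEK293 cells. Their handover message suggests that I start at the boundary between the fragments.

The boundary is possible, but going straight there assumes that those flat curves clear seven domains. They do not. A small domain can bind strongly when the larger piece containing it fails, and using HEK293 throughout is no protection. The evidence comes from few antibodies, so I cannot predict a hit. I can simply plate all seven beside both fragments and the full protein, with domain-specific controls.

Suppose one lights up. With a sugar-dependent antibody, that gives me only a lead, since it might be using a glycan it never needs on whole CEACAM5. I will make one knockout per N-linked site in that domain. Picking only oligomannose sites could miss a required complex glycan. For each titration, I will divide mutant area under the curve by wild-type area. Low ratios suggest contacts, and high ones may mean I have removed shielding.

Then I need those candidates mutated in full soluble CEACAM5, individually and jointly, plus a version missing the domain. If binding holds, the contact may be incidental or other sites may compensate, and the datasheet can claim only binding to the isolated domain.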